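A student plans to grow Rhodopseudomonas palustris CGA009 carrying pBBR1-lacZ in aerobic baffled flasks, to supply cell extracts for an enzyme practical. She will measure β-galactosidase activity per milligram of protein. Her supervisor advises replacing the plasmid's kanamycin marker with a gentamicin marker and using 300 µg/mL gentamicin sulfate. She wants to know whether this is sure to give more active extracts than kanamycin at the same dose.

What happens if she keeps kanamycin? The cultures grow, but hold less than one plasmid per chromosome and give weak activity. Kanamycin's success with pBBR1-mRFP does not extend to lacZ.

Will the advice work? Yes. For this construct, strain and dose in aerobic culture, gentamicin gives several to tens of copies per chromosome and severalfold more signal.

What should she do? She should swap the marker, saving the qPCR check of marker per chromosomal dxs for revived stocks or a changed construct or growth mode, and grow her flasks with 300 µg/mL gentamicin sulfate.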